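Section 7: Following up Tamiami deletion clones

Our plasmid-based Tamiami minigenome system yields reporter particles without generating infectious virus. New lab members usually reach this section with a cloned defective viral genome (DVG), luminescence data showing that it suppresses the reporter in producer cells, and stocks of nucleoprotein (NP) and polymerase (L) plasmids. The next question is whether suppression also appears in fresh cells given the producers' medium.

Base your answer on untransfected target cells whenever they give enough signal. Boosting targets with NP and L is tempting, but it can make inhibited samples resemble controls even when less minigenome was packaged. Relief of competition is the likely cause. Support comes only from limited Tacaribe work, so always include the comparison in step 4.

1. Titrate the producer plasmids until the minigenome gives a strong signal and halving NP and L together clearly reduces it. Competition is easiest to see when machinery is scarce.
2. Choose a minigenome about as long as the natural segment. Short ones may respond only to the smallest DVGs.
3. Use nanoluciferase in a minigenome that also encodes glycoprotein and matrix protein. Its brightness provides sensitivity without altering the targets. Start with transfer at 72 hours and reading 72 hours afterwards.
4. Share every harvest between plasmid-free targets and targets given NP and L. Calculate DVG signal divided by no-DVG signal within each group. A value below one in plasmid-free cells shows carryover, and a value near one in their supplemented partners shows that helpers conceal it.
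5. Include medium from producers lacking L, plus a dilution series of the no-DVG harvest. The plasmid-free control must clearly exceed the former and decline along the latter, or an unchanged reading tells you little.
6. Rely on helpers only if the signal is otherwise unmeasurable. Adjust their amounts for well area, remembering that a 96-well culture has about a twelfth the area of a 12-well culture. Titrate them and repeat the dilutions before recording a negative, because no dose is known to be free of masking.
7. Assay released particles for both minigenome and DVG RNA. Dimmer targets may have received less reporter, experienced continued competition, or both. To distinguish these, run an additional transfer with equal minigenome input.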